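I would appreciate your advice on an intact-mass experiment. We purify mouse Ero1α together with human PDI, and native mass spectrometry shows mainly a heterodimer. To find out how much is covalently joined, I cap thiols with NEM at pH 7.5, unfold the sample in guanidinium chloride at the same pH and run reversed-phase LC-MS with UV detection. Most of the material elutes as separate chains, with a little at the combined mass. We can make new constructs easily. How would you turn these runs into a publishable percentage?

Separate chains in such a run arise in two ways: some were never bonded, and others came apart during preparation. PDI attaches through the first cysteine of an active site, and the neighboring resolving cysteine can reverse the attachment. That neighbor apparently lies beyond NEM's reach until unfolding, when it attacks the bond before it can be capped. You can lose most of the linked species, and stronger or longer capping will not reveal the loss.

Here is my plan, in which the first three steps matter most.

1. Establish association independently. After affinity purification and size exclusion, reduce an aliquot and obtain the molar ratio from calibrated UV areas.
2. Measure apparent linkage after 10 minutes in 20 mM NEM at room temperature. Unfold, inject equal amounts with and without reduction, and take 1 − (nonreduced free Ero1α area ÷ reduced free Ero1α area). Use UV, since ionization efficiencies differ. A result far below the associated fraction is your warning.
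3. Repeat in parallel with PDI whose resolving Cys400 is replaced by alanine. A large gain implicates that residue. If Ero1α now folds badly, co-express another isomerase that does not co-purify.
4. Examine the other active site in a separate construct. The wrong mutation can trap an unnatural species, so require the adduct to match wild type in gel mobility. Mass alone cannot distinguish linkage sites.
5. Mutate the suspected linking cysteine of Ero1α. If the protein stays stable but no longer brings PDI along, association probably needs the disulfide.
6. Publish the wild-type percentage as a minimum, accompanied by the ratio and mutant percentage. The mutant may preserve an ordinarily short-lived bond, so it does not give exact occupancy.

While cloning, you could acid-quench before alkylating under denaturing conditions. This is not established as quantitative, so a low result would settle nothing. Burial itself is inferred from trapping and mutagenesis, and your own paired samples must show how much it matters in guanidinium.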